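A cancer biologist would naturally assume that a mutant gene activator which fails on its isolated DNA target is dead. Yet a mutant of EWS/FLI can barely work on a lone DNA repeat and work fully on the natural promoter containing it. Neighbouring factors possibly help it along.

An immunologist might likewise trust beads coated with a malaria protein. However, antibodies make white cells engulf live parasites at far lower concentrations than beads require, perhaps because the natural coat is densely repetitive, or because handling differs. Both simplified targets understate what the real one supports.

**Exercise**

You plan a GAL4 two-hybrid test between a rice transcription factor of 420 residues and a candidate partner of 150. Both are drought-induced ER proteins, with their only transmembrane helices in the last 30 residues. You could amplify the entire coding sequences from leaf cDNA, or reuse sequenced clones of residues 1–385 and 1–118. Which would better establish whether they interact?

**Solution**

The ready-made clones present each participant outside its normal setting. Binding tends to look weaker that way, because adjacent structures can add contacts or hold things in register. The shortened proteins are like the lone repeat or the bead, and what they lack is their membrane anchors. They could give no growth for a real pair. With beads, changing the antibody dose reveals activity, but here you need a different construct.

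Amplify the entire sequences. Although the reporters are nuclear, anchored ER proteins can activate them selectively, by an unknown route, and anchor removal can abolish the signal. Keep the native stop codons, put the GAL4 domains at the N-termini, and make each protein as bait and prey. Use the shorter clones for comparison, testing both intact, each singly shortened, and both shortened. Add empty vectors and an unrelated tail-anchored ER protein to expose stickiness. Growth of the shortened pair would show that the cytosolic domains suffice, but its failure cannot exclude the interaction.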